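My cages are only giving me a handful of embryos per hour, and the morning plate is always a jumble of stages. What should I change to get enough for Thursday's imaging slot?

Assuming these are Drosophila, the low yield most likely comes from too few young, well-fed females. The morning jumble is expected, because that plate holds a whole night's laying, and females also retain developing eggs.

- Set up fresh cages today with 100 to 200 females and about half as many males per small cage. Flies three to seven days old lay best, and they need about two days to settle.
- Feed them fresh yeast paste on apple or grape juice plates, changed twice daily. Use room temperature plates without condensation.
- Keep cages at 25°C and about 60% humidity, somewhere quiet with a regular light cycle. Laying tends to peak around lights off.
- On Thursday, discard the overnight plate and do two 30 to 60 minute pre-lays to clear retained eggs. Then collect for 30 to 60 minutes and age the plate at 25°C. Gastrulation starts about three hours after laying.

Do a trial collection on Wednesday. If a wild-type cage lays well alongside yours, the genotype is probably limiting, so add flies or run a second cage.

If numbers are still low, collect for two hours and pick embryos by morphology under halocarbon oil. Choose them slightly younger than you need to allow for mounting, and keep a spare plate at 18°C, where development takes about twice as long.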